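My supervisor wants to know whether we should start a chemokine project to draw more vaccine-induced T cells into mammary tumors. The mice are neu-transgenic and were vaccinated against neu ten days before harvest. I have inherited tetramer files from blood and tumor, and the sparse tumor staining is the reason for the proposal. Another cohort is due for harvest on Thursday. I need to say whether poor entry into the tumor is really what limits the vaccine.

Neu is a self antigen in these mice, and the only evidence for poor entry is a tetramer stain taken soon after priming. Cells with sparse or low-affinity receptors could be sitting in the tumor unstained. Hours of plentiful peptide may reveal them even if they are impaired.

On Thursday I will perfuse the mice and split each tumor and blood sample. One half gets tetramer without stimulation. The other gets 1 µg/mL peptide for five hours, with brefeldin A from hour one, and then an IFN-γ stain. I will keep CD3-low and CD8-low events and subtract background.

If tetramer frequency divided by IFN-γ frequency is about one in blood but lower in tumor, more cells have probably arrived than we thought. I would then compare their peptide sensitivity, cytokine intensity, and degranulation with spleen, since poor function might be the better project. If both counts are low, recruitment remains a candidate, although both assays can miss cells. I cannot assume that an effect described in melanoma holds here, so my recommendation waits for Thursday.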